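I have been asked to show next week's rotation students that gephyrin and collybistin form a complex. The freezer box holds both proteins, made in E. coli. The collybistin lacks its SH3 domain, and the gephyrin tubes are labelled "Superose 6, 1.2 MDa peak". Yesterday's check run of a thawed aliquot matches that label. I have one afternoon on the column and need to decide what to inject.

Will simple mixing do? It fails when the gephyrin is isolated trimer, near 315 kDa, which needs brain lipids to form a complex that survives the column, even with SH3-lacking collybistin. But my tubes hold the higher oligomers, and those assemble without lipid. Lipid would raise the yield, but I only need a visible complex.

So I will mix the proteins at about 17 µM each, leave them on ice for 30 minutes, spin, and inject in ordinary reducing buffer. I will also run each alone, then check by gel that mixing moves both into the void.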